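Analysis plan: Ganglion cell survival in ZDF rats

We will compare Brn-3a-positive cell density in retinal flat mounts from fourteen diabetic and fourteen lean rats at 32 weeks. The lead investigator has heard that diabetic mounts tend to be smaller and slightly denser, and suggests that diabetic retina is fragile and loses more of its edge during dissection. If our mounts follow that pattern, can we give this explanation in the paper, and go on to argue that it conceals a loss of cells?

We will mention dissection loss only as a possibility, and will not argue for concealed cell loss. Ganglion cells are sparse at the rim of the rat retina, so including less rim does raise mean density. Diabetic ZDF mounts also tend to be smaller. However, neither fragility nor greater dissection loss has been shown to explain that, and the retinas may simply be smaller. Nor will we infer fewer cells from a smaller area.

A masked observer will score each ora serrata, and we will plot area by group. If the smaller mounts have intact rims, we will use total counts or regions scaled to the disc-to-ora distance.

If coverage differs, we will align the maps on the optic disc and marked superior pole, close the relief cuts, and average density over the area common to all 28 retinas. We expect a diabetic excess of roughly a tenth to narrow to a few percent, with neither significant. Since this value is not proven closer to true density, we will present it as our comparison at matched coverage, with whole-mount density beside it.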